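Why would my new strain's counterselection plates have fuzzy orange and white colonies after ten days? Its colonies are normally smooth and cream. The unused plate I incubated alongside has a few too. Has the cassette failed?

That's almost certainly mould, and it doesn't suggest cassette failure. Growth on the unused plate points to contamination of the medium or plates, and ten days gives stray spores plenty of time.

1. Bag and discard the affected plates unopened, check the rest of the batch, and clean the incubator.
2. Pour fresh plates with a fresh, filter-sterilised stock of the counterselection agent, since additions after autoclaving are a common source. Incubate blanks with and without it, and if only those with it grow mould, suspect the stock.
3. Replate from your frozen strain or a clean culture, bag the plates, and pick as soon as smooth cream colonies appear.

To check the cassette itself, spot dilutions of the cassette strain and its parent with and without counterselection. Only the cassette strain should drop, by several logs.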